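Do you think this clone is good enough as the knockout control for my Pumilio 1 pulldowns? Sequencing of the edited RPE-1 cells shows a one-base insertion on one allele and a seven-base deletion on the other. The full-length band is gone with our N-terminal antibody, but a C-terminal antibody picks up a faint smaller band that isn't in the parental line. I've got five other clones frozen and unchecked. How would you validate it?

Not yet. Both alleles are frameshifted, but the new band suggests truncated PUM1 from downstream initiation or exon skipping. That could retain the C-terminal RNA-binding domain and bring real partners into your control.

1. Thaw the other five clones and blot with both antibodies, including a long exposure.
2. Treat this clone with PUM1 siRNA. If the band fades, it is PUM1. If not, check for cross-reaction with upregulated PUM2.
3. Run your actual pulldown on the best candidates and look for PUM1-specific peptides by mass spectrometry, since enrichment reveals remnants that lysate blots miss.

Keep two clean, sequenced clones if possible. If none is clean, delete most of the coding region with two guides. This clone can still serve as a background control for N-terminal pulldowns if they recover no PUM1.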